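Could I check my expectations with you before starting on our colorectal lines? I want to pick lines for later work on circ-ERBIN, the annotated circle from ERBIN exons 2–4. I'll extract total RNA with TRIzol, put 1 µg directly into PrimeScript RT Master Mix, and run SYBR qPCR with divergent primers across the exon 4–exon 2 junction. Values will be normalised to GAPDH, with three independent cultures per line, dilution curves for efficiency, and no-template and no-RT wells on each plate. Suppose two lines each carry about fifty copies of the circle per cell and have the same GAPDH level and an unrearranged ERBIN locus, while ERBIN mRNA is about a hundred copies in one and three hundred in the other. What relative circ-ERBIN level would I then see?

I start with whether the circle reaches the PCR equally well in both lines. TRIzol and alcohol precipitation recover circular and linear RNA, and there is no poly(A) selection. Oligo(dT) alone would miss the circle, but PrimeScript RT Master Mix also contains random hexamers. The enzyme can travel around a circle repeatedly and multiply junction copies, though that should happen equally for the same circle in both lines and cancel from the ratio.

Without RNase R, could the extra linear ERBIN contribute? Divergent primers face away from each other on linear cDNA, and the unrearranged locus supplies no exon 4–exon 2 junction, even if DNA carries over. Template switching could create one, but it is rare. Even at a generous 1% of linear transcripts, I would be comparing roughly 51 with 53 apparent copies, about 0.06 cycles apart. Linear cDNA can also bind individual primers, but these are in vast excess and the extension is not exponential.

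Finally, SYBR reports any double-stranded product, including primer dimers or misprimed ERBIN. At fifty circles per cell, a microgram of RNA holds roughly a few million real templates, so the specific product should dominate. The control wells, a melt curve and sequencing the amplicon once would confirm that.

I would expect essentially equal GAPDH-normalised circ-ERBIN levels, a ratio of about 1 with a ΔΔCt near zero, despite the threefold difference in ERBIN mRNA.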